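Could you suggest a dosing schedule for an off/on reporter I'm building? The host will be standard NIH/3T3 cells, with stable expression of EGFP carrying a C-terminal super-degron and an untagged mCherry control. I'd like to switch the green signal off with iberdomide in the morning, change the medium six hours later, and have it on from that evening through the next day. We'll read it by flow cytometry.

Most people would reach for 1 μM, since mouse cereblon responds weakly. That switches EGFP off well, but the signal that reappears 3 h after washout fades again by 6 h. Dropping to 0.1 μM gives the same trouble. Anecdotally, washing again two hours later doesn't help.

Build the switch around 10 nM. It turns off almost as fast, leaving a little over a tenth of the signal. Your restored "on" state will be about 70% of the original, reached within 3 h and still present the next day.

Qualify your clone with 6 h of vehicle, 10 nM or 1 μM, followed by identical washes. Read each color on its own at 0, 3, 6 and 24 h.

Is the low dose certain to work? It does work for this type of construct in NIH/3T3 cells with wild-type cereblon, but a newly made line carries no guarantee, and you should not expect full brightness. Adopt 10 nM once your clone dims enough and holds its recovery at both late readings.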